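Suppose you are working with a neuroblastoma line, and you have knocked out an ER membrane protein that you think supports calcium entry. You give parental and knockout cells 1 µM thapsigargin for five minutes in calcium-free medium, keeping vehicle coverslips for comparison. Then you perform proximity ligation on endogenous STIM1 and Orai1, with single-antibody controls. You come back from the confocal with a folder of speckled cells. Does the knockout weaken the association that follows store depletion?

You will want to count the speckles. But think about where these proteins go. They crowd into tiny junctions between the ER and the plasma membrane, and the signal may show up as more spots or as larger ones. If it is only larger ones, counting tells you that nothing happened. Perhaps adjacent products blend together, although that is untested. Some laboratories see counts climb and others do not, and we don't know why, so you must find out in your own cells.

Here is the part to write down. Measure count, area and intensity in your positive and negative controls, and choose your primary readout before judging the knockout.

How do you get those numbers? Process the coverslips side by side with one amplification time, because longer amplification makes bigger spots. Avoid saturation, put several pixels across the smallest spot, and select planes the same way throughout. Trace each cell without using the ligation signal, and subtract background. Let the single-antibody controls set one threshold for the whole experiment, and see that it preserves the vehicle spots.

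Then run Analyze Particles in Fiji, cell by cell. Use a lower size limit for noise, but no watershed, no circularity filter and no tight upper limit. Those would chop up or throw away your enlarged spots. Save the count, total area and integrated intensity. Total area over count gives mean spot area in square micrometres, and a cell without spots has no such mean.

Whichever measure most reproducibly separates treated from untreated parental cells becomes your readout. Work out its change within each line, and compare the changes over independent experiments.

Finally, challenge your answer. Do area and intensity agree? Does it survive nudging the threshold? Does calcium entry follow the same pattern? And remember that area indexes proximity. It cannot tell you how many complexes there are.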